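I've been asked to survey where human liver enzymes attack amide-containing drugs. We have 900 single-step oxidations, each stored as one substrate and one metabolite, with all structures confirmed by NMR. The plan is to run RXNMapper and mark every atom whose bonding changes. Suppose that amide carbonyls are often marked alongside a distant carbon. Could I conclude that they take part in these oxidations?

Misidentified metabolites would be the obvious fear, but the NMR assignments take care of that. What bothers me is that the products contain material which the inputs don't. A tool that matches outputs to inputs may cover such a gap with whatever similar thing is available, and so report a move that never occurred.

Here the newcomer is an oxygen, and the available substitute sits on the amide. RXNMapper can map a carbonyl oxygen onto a new hydroxyl, making an untouched group appear to react. I would be presenting a bookkeeping error as enzymology, so no, I couldn't draw that conclusion.

On records like these, RXNMapper gets about half of its labels exactly right, against two thirds for maximum common substructure (MCS) alignment, and gives roughly three times as many partly correct ones. Borrowed atoms are probably why, though the evidence comes from one database. LocalMapper does as well as MCS, so I can't blame machine learning generally. I'll label from MCS first, then open every record in which only RXNMapper marks the carbonyl. Wherever the amide is intact and its oxygen has been mapped into the added group, I'll discard that mark.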